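An early difference can be erased by whatever a system does next. I met this twice in today's reading.

In pooled screens of mouse stem cells, potent differentiation factors alter gene expression within a day. The cells carrying them then divide slowly and die more often while their neighbours multiply. After several days, the best hits may have too few cells left to score.

In simulated digestion of certain oily drug formulations, the drug's aqueous concentration collapses within minutes and later climbs partway back. Possibly the first digestion products briefly exceed what the medium can solubilise. An endpoint sample misses the depth of the dip, so both methods depend on catching an early window.

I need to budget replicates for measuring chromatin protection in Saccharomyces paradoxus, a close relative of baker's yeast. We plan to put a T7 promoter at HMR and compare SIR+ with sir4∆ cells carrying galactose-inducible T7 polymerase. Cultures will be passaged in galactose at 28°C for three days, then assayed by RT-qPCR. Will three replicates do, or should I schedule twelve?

Before counting flasks, I notice three unobserved days between switching something on and measuring it. They match the screen's days of outgrowth and the digest's recovery period, and the protection of the promoter is what could disappear. I see no shared mechanism, but I suspect the ratio would be too low. Twelve replicates might just give me a precise underestimate.

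In baker's yeast, silenced HMR initially holds T7 polymerase back about 200-fold, measured at two hours, yet leaks to about 2.5-fold with continuous galactose. Whether this relative does the same needs checking, so the spare flasks go into a time course. I will grow three starters per strain in 2% raffinose, add 2% galactose, and collect at 0, 0.5, 1, 2, 4 and 8 hours, keeping a three-day pair for comparison. Leakage should show as a falling ratio. I will choose a time when sir4∆ is strong and SIR+ near baseline, and set the final replicate number from the scatter there.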